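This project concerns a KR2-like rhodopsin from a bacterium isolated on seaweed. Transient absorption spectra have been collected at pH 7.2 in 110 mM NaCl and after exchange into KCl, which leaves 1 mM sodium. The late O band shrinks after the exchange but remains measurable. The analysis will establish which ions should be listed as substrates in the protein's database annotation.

Conventionally, the surviving band would be assigned to leftover sodium or protons. That assumes potassium is inert, although KR2 itself pumps it weakly. Findings differ among laboratories and may not extend to homologues, so the analyst must check this protein directly.

The primary contrast will be O in potassium minus O in non-transported N-methyl-D-glucamine, both with 1 mM sodium and identical pH and ionic strength. The 110 mM sodium sample will serve as the reference. An excess will be assigned to potassium if it grows with potassium at fixed sodium.

Listing a substrate will also require whole-cell voltage clamp, because O can vary independently of transport. Below saturation, raising the ion intracellularly should increase stationary current and shorten τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂), calculated from the amplitudes and lifetimes of a biexponential light-off fit.

Absence of O will not count as proton pumping. Protons will be tested across intracellular pH 6 to 9 at low sodium, against a known proton pump. An unchanged current will leave very high-affinity transport unresolved.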